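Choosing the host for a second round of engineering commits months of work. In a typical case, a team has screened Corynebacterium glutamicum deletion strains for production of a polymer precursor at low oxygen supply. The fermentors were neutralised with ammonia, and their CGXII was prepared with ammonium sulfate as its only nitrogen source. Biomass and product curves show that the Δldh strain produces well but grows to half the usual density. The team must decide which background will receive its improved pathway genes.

First retest Δldh and its parent in replicate, both with and without 5 g/L filter-sterilised urea. What resembles an inherent redox defect can depend on the medium, and urea may restore nearly normal growth, perhaps by providing nitrogen or CO2. Selecting on growth alone therefore risks building on the inferior host. Draw up the shortlist from titre per unit dry biomass at one sampling time, checking titre itself too, and commit only after fed-batch comparison in a shared medium. Evidence for rescue is confined to Δldh in one background, which makes the retest essential.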